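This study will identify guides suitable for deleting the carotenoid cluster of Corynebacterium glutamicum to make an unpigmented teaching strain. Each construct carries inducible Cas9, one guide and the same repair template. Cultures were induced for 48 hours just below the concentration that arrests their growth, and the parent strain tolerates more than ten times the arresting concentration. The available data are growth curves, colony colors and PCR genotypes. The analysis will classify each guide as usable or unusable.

The usual rule would label every guide without deletions unusable. We will defer that label, because a dose chosen for sustained growth may supply too little Cas9, and cells can withstand considerably more briefly. Each negative guide will be retested by growing cells uninduced, washing them, inducing for one generation at about five times the arresting concentration, and plating without inducer. Because rescue is not well established, we will compare survival and confirmed deletion frequency against uninduced and mildly induced controls. Only guides that also fail after the pulse will be rejected.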